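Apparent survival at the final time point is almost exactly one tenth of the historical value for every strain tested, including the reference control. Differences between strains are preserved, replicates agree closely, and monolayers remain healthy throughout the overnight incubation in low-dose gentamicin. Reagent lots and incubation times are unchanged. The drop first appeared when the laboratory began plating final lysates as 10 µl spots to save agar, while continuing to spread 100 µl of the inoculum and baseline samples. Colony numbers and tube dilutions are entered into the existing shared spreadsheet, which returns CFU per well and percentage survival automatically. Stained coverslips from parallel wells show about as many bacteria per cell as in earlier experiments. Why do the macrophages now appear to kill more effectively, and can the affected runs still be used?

The macrophages are almost certainly killing as before, and the spreadsheet is still treating the 10 µl spots as 100 µl spreads. That would understate final CFU exactly tenfold while leaving the inoculum and baseline correct, which explains the uniform drop and unchanged coverslips. The runs should be usable once recalculated.

1. Check one well by hand. CFU per well equals colonies multiplied by the dilution factor and lysate volume, divided by the volume plated. For example, 20 colonies from 10 µl of a 1,000-fold dilution of a 1 ml lysate represent 2 million CFU. If the sheet returns 200,000, you have confirmed it.
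2. Add a required plated-volume field for every sample. Specify whether replicate spots are averaged or summed, since three summed spots represent 30 µl.
3. Save the original file, then recalculate every run since the switch from the raw counts and record the correction.
4. Review the low counts. About 3 to 30 colonies per spot is the usual range, and the detection limit for a single spot is tenfold higher, so report empty spots as below that limit.

If the sheet already handles volume correctly, spot and spread the same lysate side by side. Lower recovery from spots would point to pipetting error, merged colonies, or detergent or gentamicin carryover concentrated in a small area.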